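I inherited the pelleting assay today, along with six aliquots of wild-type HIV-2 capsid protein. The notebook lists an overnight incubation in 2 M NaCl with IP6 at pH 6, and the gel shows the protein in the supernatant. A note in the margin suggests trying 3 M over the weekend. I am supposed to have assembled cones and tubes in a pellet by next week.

This is HIV-2 protein sitting in chloride, which could explain the gel by itself. NaCl seems to inhibit its assembly, so even 3 M with IP6 and a whole weekend is unlikely to help. I need a different anion. In 1 M glutamate, I should see cloudiness within minutes.

The pH also looks borrowed from HIV-1. Acid gives that protein cones, but would leave me mostly spheres.

I will therefore use final concentrations of 1 M potassium glutamate, 50 mM potassium HEPES at pH 7.0 and 1 mM IP6, adding protein last to 200 µM. Sodium glutamate would do, but I cannot count on acetate. After an hour at 37 °C, I will save a little for microscopy and spin the rest at 16,000 × g for ten minutes at room temperature. I will wash with complete assembly buffer, then run total, supernatant and pellet on a gel.

Aggregates sediment too, so I need to see ordered particles. Since labs disagree about the salt requirement, one aliquot goes to a matched chloride control.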